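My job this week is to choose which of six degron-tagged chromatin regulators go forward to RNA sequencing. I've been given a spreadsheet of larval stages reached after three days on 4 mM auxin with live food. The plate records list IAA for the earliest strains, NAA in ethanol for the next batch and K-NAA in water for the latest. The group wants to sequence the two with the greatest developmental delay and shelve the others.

Sorting this spreadsheet by delay could promote underfed strains and discard a regulator that matters. Target and plate chemistry changed together. I can't even combine the NAA and K-NAA batches, because at this dose NAA from ethanol, like IAA, tends to grow less food than the salt in water.

Nor can I treat K-NAA as the true answer. A target can arrest larvae on IAA yet let them develop on K-NAA, and neither compound is best across targets. Before shelving anything, I'll score all six side by side on both, with untagged animals and solvent controls, giving the apparent negatives particular attention. I'll start at 1 mM, check fluorescence loss in the relevant cells and go higher only where needed.

For the ethanol controls, I'll multiply the stock's ethanol percentage by final over stock auxin concentration. I'll also look at identically seeded lawns and provide equal concentrated food if they differ. Too little is known about the size of the lawn effect to correct the old scores numerically, so my shortlist will come from the new plates, with disagreements flagged.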